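Grind a kidney stone briefly by hand, culture it, and if nothing grows you may be tempted to call it sterile. You could be wrong. A few living microbes can be present, probably trapped in fragments too coarse to release them. A short burst of bead beating makes a slurry and can bring them to light.

Now take someone purifying RNA from sputum. She uses a column to remove DNA, yet bacterial DNA comes through, probably because the tougher bacteria haven't burst at that stage. If she breaks them with beads beforehand, the column does its job. In both laboratories, an early mechanical step decides what a later step can get at.

With that in mind, let's visit a greenhouse.

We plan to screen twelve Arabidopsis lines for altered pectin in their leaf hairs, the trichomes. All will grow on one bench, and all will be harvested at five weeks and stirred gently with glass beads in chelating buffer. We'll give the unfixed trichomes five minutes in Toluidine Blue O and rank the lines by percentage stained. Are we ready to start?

Once more, a mild preparation comes before a step that needs access, so we should expect to miss things. Stirring is our hand grinding, and the undamaged trichome is our unburst bacterium. Our percentages will be too low, and the ranking might tell us whose hairs are most fragile.

So we aren't quite ready. Vortexed trichomes do turn pink-purple in five minutes, probably through injury, while most stirred ones remain pale. But we needn't smash anything, because stirred ones are stained after an hour. Plan on 60 minutes in 0.01% dye, in the dark at room temperature. Since that is only a starting point, first try the wild type and a few contrasting lines at 5, 30, 60 and 120 minutes, and choose one time at which all have levelled off.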